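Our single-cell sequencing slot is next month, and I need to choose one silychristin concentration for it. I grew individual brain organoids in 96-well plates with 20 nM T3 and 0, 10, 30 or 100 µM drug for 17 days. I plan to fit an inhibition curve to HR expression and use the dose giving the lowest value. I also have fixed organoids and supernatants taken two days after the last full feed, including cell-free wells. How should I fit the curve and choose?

Measure T3 in those supernatants by ELISA first, and make depletion the response on your curve. For each organoid, depletion is 1 − (its remaining T3 / mean T3 in cell-free wells).

Choosing the HR minimum could lead you to an ineffective dose. With this length of co-treatment, silychristin can lift HR above the level seen with hormone alone. The HR maximum is no safer, because blocking deiodination raises it too.

Plot depletion against concentration. Three nonzero doses will not support a reliable IC50, so choose the lowest dose that gives a clear, near-maximal reduction. Reject any dose that reduces organoid size or increases apoptosis, as damaged tissue also leaves more T3 behind.

Before sequencing, repeat that dose with six to ten organoids in 4 mL, alongside T3 alone and T3 with 30 µM iopanoic acid. Use LC-MS/MS to obtain 3,3′-T2 / (3,3′-T2 + 3′-T1). An unchanged proportion favours a transport effect, while a pool dominated by T2 suggests impaired deiodination.

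The limited evidence concerns 100 µM silychristin, so this repeat matters especially if you choose less.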